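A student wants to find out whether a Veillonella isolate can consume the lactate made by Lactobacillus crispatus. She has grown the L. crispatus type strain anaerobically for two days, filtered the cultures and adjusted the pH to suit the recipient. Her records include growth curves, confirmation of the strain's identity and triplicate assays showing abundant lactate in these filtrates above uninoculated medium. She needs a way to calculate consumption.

The usual approach lets the type strain supply the spent medium, which fails if that strain has lost the relevant pathway. We can see why by following the metabolite.

Let M be its concentration in fresh medium and P the donor's net production. The filtrate contains S = M + P. If the recipient removes a net amount C, and incubation alone causes a change D, the inoculated tube ends at S + D − C. A mock-inoculated tube ends at S + D. Subtraction gives C = mock − inoculated.

When M and P are both near zero, even a capable consumer has nothing to remove. That is the danger with Gardnerella vaginalis ATCC 14018, a type strain with a premature stop in pyruvate formate-lyase. It supplies no detectable formate to formate consumers, whereas UPII 315-A does supply it.

Here, the student's assays already establish that P is large in the very filtrates she will use. She should go ahead with the type strain, incubate replicate inoculated and mock-inoculated tubes together, and calculate the difference in lactate.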